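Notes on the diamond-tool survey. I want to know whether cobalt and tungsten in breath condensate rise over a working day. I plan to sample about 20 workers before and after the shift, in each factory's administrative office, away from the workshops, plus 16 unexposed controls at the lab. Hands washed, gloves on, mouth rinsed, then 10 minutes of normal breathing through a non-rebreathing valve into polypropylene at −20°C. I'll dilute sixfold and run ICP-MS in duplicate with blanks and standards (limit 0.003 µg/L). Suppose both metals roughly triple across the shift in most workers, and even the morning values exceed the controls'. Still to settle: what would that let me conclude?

Let's first ask what condensate collection was built for. It suits volatile or dissolved substances from airway lining fluid, and it assumes that inhaled air contributes little. Cobalt and tungsten are not volatile, so they must reach our tube in droplets or as dust, and the collector cannot tell which.

Could office dust, breathed in and straight out, explain our result? To produce the tripling, it would have to dominate the readings and rise about threefold between sessions in each factory, or be shed heavily from work clothes. We are sampling away from the workshops, with washed hands, gloves and rinsed mouths, and ten minutes of office air is a very small intake beside hours of workshop dust. A steady background would add to both samples and shrink the ratio. So this is an unlikely explanation for the rise. It could matter more for a small morning excess, because our controls breathe laboratory air. Drawing office air through the collector and rinsing it for analysis would check that.

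The method also relies on lining fluid being diluted similarly by water vapour each time. Dilution varies, which will scatter individual ratios, but we have little reason to expect a consistent threefold shift in one direction. And while cobalt dissolves fairly readily, tungsten carbide does not, so their recoveries may differ. That limits comparisons between the metals much more than each metal's change within a worker.

We could therefore conclude that condensate cobalt and tungsten rise over the working day and serve as markers of recent occupational exposure, most plausibly reflecting metal deposited in the airways. The raised morning values would be consistent with carry-over from earlier shifts, although that inference is less secure if the excess is small. We could not conclude that total lung burden triples, or that the metals have caused harm.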